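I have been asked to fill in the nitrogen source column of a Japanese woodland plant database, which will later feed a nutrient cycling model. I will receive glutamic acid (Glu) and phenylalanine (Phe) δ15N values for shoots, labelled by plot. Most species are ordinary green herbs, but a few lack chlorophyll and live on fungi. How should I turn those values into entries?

I can't sort by trophic position. Fully fungus-fed species run roughly 10‰ above nearby autotrophs in both amino acids, and subtracting Phe from Glu erases that. The model would inherit false autotrophs.

I'll keep only fungus-free shoots and subtract the plot's autotroph mean from each target value, once for Glu and once for Phe. Where both differences clearly exceed the variation among autotrophs, I'll enter "consistent with fungal nitrogen". That doesn't tell me whether the nitrogen arrives in organic form, so I'll leave its form unassigned and give the modellers both differences.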